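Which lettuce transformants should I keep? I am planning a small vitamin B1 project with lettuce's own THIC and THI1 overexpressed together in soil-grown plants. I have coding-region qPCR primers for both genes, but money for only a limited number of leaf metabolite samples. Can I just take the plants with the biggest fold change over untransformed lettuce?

Add a transgene-specific qPCR for each gene before culling, and verify that untransformed lettuce gives no signal. Your primers measure native plus transgene RNA. In Arabidopsis seedlings overexpressing both genes, that total can look normal despite a tenfold or greater rise in free thiamin, and lettuce might do the same.

Next, measure thiamin and its two phosphate forms in a few expressers with differing totals. If totals track thiamin, use them to shortlist plants. If they don't, keep the normal-looking expressers too, and choose by measured total B1.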